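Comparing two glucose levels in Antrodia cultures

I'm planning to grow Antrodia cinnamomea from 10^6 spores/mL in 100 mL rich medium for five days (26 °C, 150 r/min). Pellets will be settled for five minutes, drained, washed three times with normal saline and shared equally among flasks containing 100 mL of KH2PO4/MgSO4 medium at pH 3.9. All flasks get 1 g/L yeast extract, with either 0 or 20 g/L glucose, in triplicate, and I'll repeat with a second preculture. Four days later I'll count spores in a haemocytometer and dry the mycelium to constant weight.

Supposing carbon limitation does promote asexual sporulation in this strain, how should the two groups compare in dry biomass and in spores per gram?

Let's check what this medium swap relies on: mycelium that settles, tolerates washing and sporulates while submerged. Antrodia forms pellets that settle readily and produces arthroconidia in liquid culture, so it fits.

Could saline itself trigger sporulation? At roughly 0.3 osmol/L, it is a mild, brief exposure for a walled fungus coming from rich medium. To erase our comparison, it would have to disable the pellets or induce nearly maximal sporulation in both groups. Neither is likely, and both groups get the same wash before four days of very different feeding.

We should also watch the denominator. Yeast extract supplies only 0.1 g of material per flask, whereas glucose adds 2 g. Fed pellets can gain mass until nitrogen restricts them, while unfed pellets draw on their reserves. Halving biomass would double spores per gram without any extra spores, so we should report spores per flask too, using the same counts.

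If carbon limitation promotes sporulation, we expect the 0 g/L group to have lower dry biomass, near or below the transferred amount, and more spores per gram. The 20 g/L group should be heavier, with fewer spores per gram. A higher total count without glucose would confirm that the difference goes beyond the smaller denominator.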